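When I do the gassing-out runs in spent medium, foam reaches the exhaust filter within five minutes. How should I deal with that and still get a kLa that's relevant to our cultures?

Use the same antifoam as in your cultures, at the lowest dose that controls the foam. Antifoam promotes bubble coalescence and can halve kLa, so the relevant value is the one measured at your process dose. If you have no established dose, start at about 20 ppm of active ingredient and increase in similar steps towards 100 ppm. Even if the medium already contains some, it may need topping up because the effect fades.

Check when the foam builds, too. If it is mostly during stripping, reduce the nitrogen flow, which needn't match the test air flow. Strip only to about 10 to 15% DO, let the foam collapse and flush the headspace with air. Then aerate at your culture's gas flow, agitation, volume and temperature, fit between 20 and 80%, and stop the gas. Establish the saturation plateau separately so each run stays short.

Use fresh medium with the cells spun or filtered out promptly, since lysis releases foaming protein and surviving cells consume oxygen. Put a foam trap bottle ahead of the exhaust filter, and replace any filter that has been wetted, as it can block and pressurise the vessel.

To see what the antifoam costs you, run triplicates at your chosen dose and then at twice that. Work upwards, because it is hard to wash out. Check the probe's time constant as well, and include it in the fit if it exceeds about a fifth of 1/kLa.

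If your cultures run without antifoam, try the short runs and trap alone, or a mechanical foam breaker. If the foam still wins, measure kLa during a real culture by dividing the oxygen uptake rate from off-gas analysis by the difference between saturation and actual dissolved oxygen concentrations. Without a gas analyser, briefly stop the air and use the DO fall and recovery, staying above the culture's critical level.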